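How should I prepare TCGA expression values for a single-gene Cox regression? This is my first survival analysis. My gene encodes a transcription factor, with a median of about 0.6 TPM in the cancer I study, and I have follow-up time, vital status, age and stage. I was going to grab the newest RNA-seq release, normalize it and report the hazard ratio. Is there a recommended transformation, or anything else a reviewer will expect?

At 0.6 TPM, the source of your values may matter much more than the transformation. When reads are scarce, differences in annotation and read assignment can plausibly compete with real variation. Standard quantifications of the same TCGA patients can correlate at just 0.4 or so, with roughly a third changing between "high" and "low." The hazard ratio can move in either direction. No choice of log or pseudocount will reconcile the rankings, so run the analysis on two sources.

1. From UCSC Xena, download GDC STAR, supplied as log2(TPM + 1), and legacy RSEM, supplied as log2(normalized count + 1). Neither needs another log. If you use other portals, verify that they aren't redistributing one quantification.
2. Write down which is primary before touching outcomes.
3. Join primary tumors by patient, and by aliquot if the barcodes permit. Retain only patients found in both.
4. Compute Spearman and Pearson correlations, plus the proportion whose median group agrees. About 50% is chance level. Poor agreement means you cannot substitute one source for the other.
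5. In the joined data, calculate z = (x − mean)/SD separately for each source. Hazard ratios per log unit aren't comparable across these scales.
6. Fit `coxph(Surv(time, event) ~ z + age + stage)` for each, on exactly the same rows. If stage fails the proportional hazards check, use `strata(stage)` in both.
7. Publish both hazard ratios and intervals with the agreement statistics, identifying each pipeline and release.

If direction and size match, say the association held under the processing you tested. With high agreement, a sentence suffices. If conclusions diverge, stick with your primary and describe the result as processing-sensitive. Don't promote whichever is significant, and don't assume that one significant and one nonsignificant estimate differ statistically.

The evidence behind this advice is limited. It sets no firm TPM cutoff, doesn't say which source is more accurate, and doesn't exclude specimen differences. You are also reusing patients, so replication takes another cohort. If that is a microarray cohort, first confirm that the platform has a probe for your gene.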